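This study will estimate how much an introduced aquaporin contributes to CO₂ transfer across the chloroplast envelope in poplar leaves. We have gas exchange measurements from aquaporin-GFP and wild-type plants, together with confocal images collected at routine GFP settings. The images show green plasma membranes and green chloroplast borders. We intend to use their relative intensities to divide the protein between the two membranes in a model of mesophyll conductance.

Before assigning any protein to the envelope, we will test whether the border signal is GFP by green-channel fluorescence lifetime imaging. Chloroplast autofluorescence can mimic an envelope outline at routine settings, regardless of chlorophyll's distant emission peak. Counting that light as protein would build a false location into the model.

1. We will compare lifetimes at the border, the labeled plasma membrane and the chloroplast interior. GFP generally falls near 2–3 ns and autofluorescence below that, but our cells will supply the reference values. Should lifetime imaging be unavailable, we will unmix spectra against GFP and unlabeled chloroplasts.
2. Wild-type cells will be imaged with matching laser power, gain and display settings. The artifact has only narrow, qualitative documentation, so we must measure its brightness ourselves.
3. Excitation and emission scans will identify the best ratio of GFP to background for repeat imaging. Our starting point will be 482 nm excitation and a 525–542 nm window.
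4. We will verify that plasma membrane GFP remains strong. Borders that disappear under those conditions, or lack GFP's lifetime, will be classified as autofluorescence.
5. Borders that pass will be examined with markers or immunogold labeling to distinguish envelope from adjacent cytosol and membranes. Marker overlap and intact bands on blots cannot replace the earlier tests, since neither identifies the light source. Envelope proteomics will carry little weight because of possible plasma and vacuolar membrane contamination.

Without that confirmation, we will model the fusion at the plasma membrane only and report untested borders as possible autofluorescence, noting that a small envelope pool could escape detection. Function will be assessed separately from the gas exchange data, because an aquaporin can be present without measurably changing mesophyll conductance.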